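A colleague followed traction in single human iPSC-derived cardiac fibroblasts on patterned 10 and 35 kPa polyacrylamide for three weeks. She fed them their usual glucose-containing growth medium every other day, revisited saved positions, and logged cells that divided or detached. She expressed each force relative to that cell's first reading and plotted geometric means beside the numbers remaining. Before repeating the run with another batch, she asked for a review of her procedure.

A weeks-long traction experiment in glucose deserves a second look when the cells are stem cell-derived cardiomyocytes. Returned to glucose after lactate purification, those cells can look strongest early and then deteriorate, with stiff gels faring worst. The default there is to continue the glucose-free lactate medium. Reports on that practice vary, so anyone adopting it should verify it over their whole time course and at each stiffness.

Her cells, however, are fibroblasts. Lactate selection works because cardiomyocytes can live on lactate without glucose, while most other cells in a differentiation cope poorly. Fibroblasts are among the cells it is meant to deplete. Nothing about the cardiomyocyte advice gives her a reason to withdraw glucose, and doing so would probably harm her cultures.

Her usual growth medium is the right choice. The analysis is also sound, because each cell serves as its own baseline and the counts show readers how many dropped out. She should run the next batch with the same feeding and the same analysis.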